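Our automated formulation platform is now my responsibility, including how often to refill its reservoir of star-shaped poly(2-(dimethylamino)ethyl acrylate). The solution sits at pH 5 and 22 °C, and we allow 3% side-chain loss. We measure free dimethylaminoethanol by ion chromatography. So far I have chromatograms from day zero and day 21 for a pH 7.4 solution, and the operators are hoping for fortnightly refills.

Those chromatograms can't set this interval. A three-week average hides the fast first phase, and scaling by hydroxide would compound the error: pH 5 probably slows early loss about sevenfold, nowhere near 250-fold. Our stars need their own rates.

I'll inject pH 5 samples immediately, through the first day, then daily for a fortnight. Plotting −ln(1 − fraction released) gives early and late slopes, k1 and k2, meeting at t1. With upper-bound slopes and B = 0.030 minus starting hydrolysis, refills fall at B/k1, or at t1 + (B − k1·t1)/k2 if B outlasts the first phase. I expect days.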